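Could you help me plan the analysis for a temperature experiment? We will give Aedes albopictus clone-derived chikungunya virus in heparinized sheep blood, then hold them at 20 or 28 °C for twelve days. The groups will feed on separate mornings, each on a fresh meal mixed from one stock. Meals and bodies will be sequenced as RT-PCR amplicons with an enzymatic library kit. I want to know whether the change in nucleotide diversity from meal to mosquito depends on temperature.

Your result depends most on whether the two meals are comparable baselines. In this system, batches made from the same stock and recipe can differ three- to fourfold in measured nucleotide diversity because one carries extra low-frequency G>U calls. This happens with enzymatic kits, and the excess is absent from bodies at day twelve. Since each temperature has its own meal, simple subtraction could turn a batch difference into an apparent temperature effect.

1. Save an aliquot of each meal and of the stock. Sequence the meals alongside the bodies, and record which meal each mosquito took.

2. Downsample the reads to a common depth and call variants identically. Do not remove any substitution type yet.

3. For each sample, calculate the frequencies of all twelve substitution types. For example, divide the number of G>U calls by the number of adequately covered G positions, and treat the other eleven likewise.

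4. Compare the meals with each other and with the bodies. If G>U is similarly low throughout, keep both baselines. If it stands out in a meal, distrust that meal's diversity. Matching Shannon entropies are no reassurance, because entropy hardly responds to this excess.

5. For a suspect meal, try the other morning's meal as the baseline, provided it is unaffected. Sequenced stock is another candidate if it passes step 4. These substitutions are reasonable, though neither they nor the next step have been shown to correct the bias.

6. If no baseline passes, try excluding G>U calls in the affected frequency range from all meals and bodies. This also removes real G>U variants in that range, so report diversity with and without them.

Then calculate body diversity minus baseline diversity for each mosquito and compare the groups. If you needed step 6, claim a temperature effect only when it appears in both versions.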